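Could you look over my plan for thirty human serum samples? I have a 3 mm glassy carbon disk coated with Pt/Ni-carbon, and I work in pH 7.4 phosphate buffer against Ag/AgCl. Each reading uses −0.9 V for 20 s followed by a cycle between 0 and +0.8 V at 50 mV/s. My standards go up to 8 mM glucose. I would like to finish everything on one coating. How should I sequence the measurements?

Add a 60 s hold at −0.2 V directly after every voltammogram, while the disk is still in the solution it just measured. Leave stirring off, and replace the liquid afterward.

Without this, expect the later sera to be underestimated. Your −0.9 V pretreatment provides alkalinity but does not preserve the response. Please also resist an oxidizing cleanup for the platinum. Your glucose is oxidized on nickel, where gluconate is suspected of binding until a slightly negative potential releases it. Even 0 to +0.2 V works against you.

Take the following steps in order.

1. Tune the hold, because few settings have been explored. Measure 8 mM repeatedly on separate coatings at, say, −0.1, −0.2 and −0.3 V, plus one without a hold. Pick the smallest drift in raw peak currents.
2. Give your working coating five complete cycles in fresh buffer.
3. Calibrate with the hold included, and establish your own linear range.
4. Mix one part serum with four parts buffer, since undiluted serum reads severely low.
5. Intersperse blanks and spiked sera to confirm baseline and recovery.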